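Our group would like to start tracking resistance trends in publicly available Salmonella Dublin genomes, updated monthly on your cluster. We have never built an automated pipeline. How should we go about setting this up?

I would build this on NCBI Pathogen Detection, which already runs AMRFinderPlus on public Salmonella genomes and publishes the results with metadata. Your first version can simply download that table, filter it and draw the plots, with no assembly needed.

Do it once by hand, then script these steps and keep them in Git:

- Save a dated copy of the table and select Dublin by computed serotype, since submitted names are often missing or wrong.
- Keep one record per BioSample, and standardise country, host and collection year using a lookup file.
- Translate genes and point mutations into drug classes, including gyrA changes for quinolones and excluding intrinsic genes such as mdsAB.
- Produce a Quarto report showing the proportion with predicted resistance by collection year, with sample sizes and confidence intervals.

Ask the cluster administrators for project storage, a node with internet access and their preferred way to schedule monthly jobs, usually cron or scrontab. Two cores and 8 to 16 GB of memory should be ample. Have the job email you on completion or failure, and stop if expected columns vanish or the record count drops sharply.

If you need to include your own isolates or control software versions, move to Snakemake or Nextflow. Fetch only new assemblies with NCBI Datasets, check quality, then run SeqSero2, SISTR and AMRFinderPlus, the last with --organism Salmonella. Test on about 50 genomes, pin the software and database versions, and rerun everything when you upgrade, so that newly catalogued genes don't look like emerging resistance. Bactopia is a good ready-made choice if you start from reads.

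At that stage, compare your serovar calls with NCBI's, which can differ even though NCBI also uses SeqSero2. This may matter little for Dublin, so plot trends with and without any disputed genomes. If they change, settle the labels with an antigen gene tree and genome clustering, since SISTR's cgMLST label only names the nearest reference.

The main trap is sampling bias. Public Dublin genomes come heavily from a few countries, and resistance differs greatly by region, so split trends by country and source and check that a single outbreak or project isn't driving a rise.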